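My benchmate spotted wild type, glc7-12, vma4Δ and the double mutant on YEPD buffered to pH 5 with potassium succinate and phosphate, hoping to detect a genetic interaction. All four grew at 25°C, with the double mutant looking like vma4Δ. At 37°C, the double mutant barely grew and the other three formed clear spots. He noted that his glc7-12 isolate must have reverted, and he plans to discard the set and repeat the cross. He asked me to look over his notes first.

He should keep the strains, because this is the expected pattern. YEPD buffered to pH 5 suppresses glc7-12, allowing the single mutant to grow at 37°C. The severe defect emerges when the V-ATPase is also missing. His mistake was to assume that 37°C is restrictive on every rich medium.

The missing control is unbuffered YEPD. He should spot glc7-12 and wild type on both media at both temperatures. Growth at 37°C confined to the buffered plate means suppression. Only if the mutant grows on both should he suspect the isolate or the incubator. This check matters because the evidence for suppression is qualitative and may not extend to every background.

He should then repeat the four-strain comparison at pH 5 with independent spores isolated at 25°C, confirming vma4Δ by poor growth at pH 7.5. With fitness scaled to wild type on the same plate, a double mutant well below the product of the singles demonstrates the interaction he wanted. Any claim about phosphatase function will need its own assay.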